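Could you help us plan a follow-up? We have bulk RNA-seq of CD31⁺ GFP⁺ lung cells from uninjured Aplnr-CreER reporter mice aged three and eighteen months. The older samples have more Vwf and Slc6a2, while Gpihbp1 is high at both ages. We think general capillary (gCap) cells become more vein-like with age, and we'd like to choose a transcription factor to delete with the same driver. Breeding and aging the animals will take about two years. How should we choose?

The standard move is to delete the most strongly induced factor, but that assumes the increase happened in gCap cells. Your samples are only gCap-enriched. Something like 4% of labeled cells in tissue reside in veins and arteries, including major ones, and labeled venules express Gpihbp1. Imaging can miss the smallest branches, and sorted purity remains undetermined. Old gCap cells really can raise Vwf and Slc6a2, but extra venous cells would look similar.

1. Locate those transcripts and your candidate factors in sections or single-cell profiles at both ages. This matters most, so do it before breeding.
2. Pilot a CD157⁻ Kit-high gate at each age, using fluorescence-minus-one controls. These stains are unproven, so save the parent and rejected fractions for comparison.
3. Look for depletion of several markers you didn't sort on, including venous Amigo2 and arterial Gja5. Don't rely on Slc6a2 or Vwf alone in old animals.
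4. Rank factors using the validated fraction, or computationally selected gCap cells if separation fails.
5. Examine veins and arteries in the eventual knockout, because the driver will delete there too.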